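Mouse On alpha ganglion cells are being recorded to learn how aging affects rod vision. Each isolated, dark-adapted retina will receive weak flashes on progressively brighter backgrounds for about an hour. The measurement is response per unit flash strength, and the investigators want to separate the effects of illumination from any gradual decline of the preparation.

Most people would retest in darkness. However, the late-to-early gain ratio equals drift multiplied by any light-history effect, so it isolates drift only when history contributes nothing. In primate On parasol cells, darkness fails that condition even with negligible bleaching, and its gain is nonlinear and slightly submaximal.

It follows that dark responses belong before all backgrounds, with drift calculated from a recurring dim background. The primate choice, 0.05 isomerizations per rod per second, needs checking in mice. Confirm that doubling a weak flash doubles the response and that repeats agree. Trust repeated darkness only after testing its history dependence.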